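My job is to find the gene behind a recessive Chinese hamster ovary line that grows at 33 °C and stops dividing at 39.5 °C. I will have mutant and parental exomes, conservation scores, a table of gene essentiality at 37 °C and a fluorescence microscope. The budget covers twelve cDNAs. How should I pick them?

Most candidates will be eliminated on paper, so my picture of a winner will decide what gets tested. If some winners lack a trait I insist on, I will lose all of that sort. Vaccine developers risk this when they demand detectable particles before immunizing, since an antigen fused to an assembling peptide can look unassembled and still raise strong antibody responses.

My equivalent demand would be a fragile version of an essential protein. Yet that table says nothing about what cells need at 39.5 °C. I could spend twelve constructs on bystanders while the causal stop codon sits among the rejects.

Mouse cells can become temperature-sensitive by entirely losing a gene needed only in the heat. For this hamster line that is just a suspicion, but I will keep truncations and hold no gene's dispensability against it. I will stain DNA, tubulin and actin after a day at each temperature, rank new homozygous or hemizygous variants by the failing process, and include both heat-labile and heat-required candidates. If a truncated gene's wild-type cDNA rescues, I will knock that gene out in the parent at 33 °C and look for heat sensitivity that re-expression reverses.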